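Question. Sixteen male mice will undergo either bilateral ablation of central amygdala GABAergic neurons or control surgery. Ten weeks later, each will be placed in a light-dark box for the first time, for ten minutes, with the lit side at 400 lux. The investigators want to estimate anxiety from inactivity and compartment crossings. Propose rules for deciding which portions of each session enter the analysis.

Model answer. The design combines long-term loss of inhibition with a score based on not moving. Disinhibited circuits can generate seizures, so some inactive time may reflect a neurological event instead of an emotional state.

This ablation can render mice epileptic within one to two months, probably via the posterior basolateral amygdala, and first exposure to a place appears to provoke seizures. Keeping every second could exaggerate anxiety, whereas discarding all long pauses would remove real freezing.

The rules therefore need synchronized video-EEG, collected in both groups during transfer and testing, with several home-cage days as a baseline. Mark ictal periods from the trace, and extend each exclusion until the EEG recovers, including recovery from seizures that begin during transfer. Report incidence, and give inactivity and crossings per usable minute beside the unfiltered results. State that a surviving difference could still reflect chronic epilepsy.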